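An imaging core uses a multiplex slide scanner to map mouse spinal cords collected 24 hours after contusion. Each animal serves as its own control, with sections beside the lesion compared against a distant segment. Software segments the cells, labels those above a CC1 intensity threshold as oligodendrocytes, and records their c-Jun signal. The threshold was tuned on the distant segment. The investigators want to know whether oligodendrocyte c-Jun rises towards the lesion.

Consider what passes the threshold. In healthy tissue, it is essentially oligodendrocytes. Beside a day-old contusion, grey matter neurons can also become CC1-positive, and tuning on distant tissue cannot detect that.

Suppose the gate admits m oligodendrocytes with c-Jun-positive rate O and n neurons with rate N. The software reports (nN + mO)/(n + m). Writing f = n/(n + m) gives f × N + (1 − f) × O. If N exceeds O and f grows near the lesion, a gradient appears even with constant O. Scanning more cells does not remove this bias.

Recovering O therefore requires a stricter gate, namely CC1 plus nuclear SOX10. Add NeuN to estimate f, and inspect large cells with pale nuclei, because injured neurons can lose NeuN. Recompute each animal's gradient by cell type, with separate grey and white matter masks.

This neuronal labelling is sparsely documented and its reach is unknown, so measure overlap at every distance and in shams. Without the extra channels, assign oligodendrocyte identity only within white matter.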